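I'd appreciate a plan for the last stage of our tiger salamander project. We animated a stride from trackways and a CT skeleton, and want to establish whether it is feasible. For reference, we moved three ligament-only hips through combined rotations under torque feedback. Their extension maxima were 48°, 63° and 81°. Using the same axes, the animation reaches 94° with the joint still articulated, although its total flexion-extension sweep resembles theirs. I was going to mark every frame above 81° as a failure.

Your hips disagree by 33°, so another 13° cannot by itself fail the stride. Removing muscle frees a joint, but three dissected joints still do not bound living motion.

1. Give priority to obtaining bone poses from walking salamanders, preferably by biplanar radiography, and compare the complete cycle.

2. Meanwhile, tabulate both endpoints for every hip, with the other rotations at each. A living sweep can be equally wide yet shifted toward extension.

3. Calculate each disputed frame's angle to its closest cadaver pose as arccos((trace(AᵀB) − 1)/2), where A and B are rotation matrices. Compare this with how far each hip lies outside the other two.

4. Look for sparse sampling or gentle stopping torques near those frames. Push harder if the tissue allows, discarding trials with tearing or loosening.

5. Present the assessment under both original and expanded limits.

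Reserve rejection for overlapping bones, dislocation or an excess far beyond plausible variation. Otherwise, state that the stride exceeds your sampled extension by 13°, remains possible, and awaits confirmation in living animals.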